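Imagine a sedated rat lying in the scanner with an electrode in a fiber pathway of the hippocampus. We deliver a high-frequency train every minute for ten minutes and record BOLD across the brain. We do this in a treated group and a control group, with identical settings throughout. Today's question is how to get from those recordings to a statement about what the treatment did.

Your instinct is to average each group. Before you do, look at every animal's first hippocampal response. In roughly half, it stays high long after stimulation ends, probably because of neuronal afterdischarges. Those animals remain different. Their second and third responses look small, their late hippocampal responses are larger, and their prefrontal activation can be weaker. Throwing away the first train leaves that difference in your data.

How much does it matter? If the states differ by D, which you estimate from controls, and the groups contain prolonged fractions p1 and p2, your comparison shifts by (p1 − p2) × D. With around eleven rats per group, chance typically contributes a fifth of D, in either direction.

So classify first. Normalize each hippocampal trace to its starting baseline, avoiding filters that erase sustained elevations. Blind to treatment, plot the first response's recovery times and put your cutoff between the two clusters. If there is only one pattern, don't split. Do this for every scan, since rats can switch, and carry the label to all regions, since the accumbens may show no prolongation itself.

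Next, count the states in each group. A treatment that changes those odds is a finding, and it can bias comparisons within a state. Small samples cannot exclude that, so show the all-animal result too.

Now express each response as 100 × (signal / baseline − 1), against the preceding twelve seconds. Examine train one separately, and average the stable trains, five to ten, into one value per animal and region. Fit amplitude ~ treatment × state and compare like with like. If only the prolonged class has enough animals, analyze it and claim nothing about the other. Repeat for time to peak, which can change independently.

Finally, check that splitting reduces the spread after train one and that borderline sessions don't decide your answer. The evidence comes from small groups under medetomidine, so verify afterdischarges electrophysiologically when you can.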